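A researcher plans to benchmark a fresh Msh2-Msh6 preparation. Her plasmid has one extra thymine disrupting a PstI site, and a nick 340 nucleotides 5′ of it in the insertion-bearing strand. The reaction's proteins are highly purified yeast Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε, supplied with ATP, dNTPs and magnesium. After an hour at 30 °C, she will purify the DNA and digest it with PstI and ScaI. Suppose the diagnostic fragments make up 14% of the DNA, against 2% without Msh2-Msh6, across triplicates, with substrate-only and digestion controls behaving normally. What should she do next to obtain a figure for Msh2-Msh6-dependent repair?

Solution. The quantity wanted is the fraction of plasmid that gains a cleavable PstI site because Msh2-Msh6 is present. The first question is whether these proteins can complete that job without Mlh1-Pms1. Its endonuclease is needed when the nick lies 3′ of the mispair, but here the nick lies 5′, so Exo1 can enter directly and travel toward the insertion. The nicked strand also carries the extra thymine, so copying the intact strand restores the site.

Next comes whether polymerase ε can fill the gap in time. The tract must exceed 340 nucleotides and might reach a thousand or more. Even at a conservative ten nucleotides per second, synthesis would take a few minutes of the available hour, with PCNA, RFC and RPA there to support it. Any molecule still single-stranded at the site would resist PstI and rightly be scored as unrepaired.

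The absence of ligase would matter if the readout required closed circles. However, PstI needs only duplex DNA around its recognition sequence, and ScaI supplies the second cut that produces the diagnostic fragments. A remaining nick elsewhere prevents neither cleavage, so adding a ligation step would not improve the measurement.

Finally, the site could be restored without mismatch recognition, through unstimulated Exo1 excision or synthesis from the nick. Polymerase ε displaces strands too poorly to cover 340 nucleotides readily, and both routes are already represented in the reaction lacking Msh2-Msh6. That background is 2%, one seventh of the complete signal, while the normal controls argue against contaminating cleavable substrate or incomplete digestion.

She can therefore go straight to the arithmetic with good confidence. Subtracting 2% from 14% gives 12 percentage points, so she should report Msh2-Msh6-dependent repair of 12% of the substrate in one hour at 30 °C, with the uncertainty of the difference calculated from her existing triplicates. No further experiment is needed.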